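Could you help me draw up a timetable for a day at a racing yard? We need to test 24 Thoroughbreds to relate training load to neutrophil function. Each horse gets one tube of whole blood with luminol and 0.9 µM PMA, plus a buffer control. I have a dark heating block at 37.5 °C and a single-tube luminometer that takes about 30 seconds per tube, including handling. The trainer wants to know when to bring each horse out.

The natural first draft gives each batch half an hour, as would suit species whose signal tops out at 10–15 minutes. That would leave you with 24 unfinished curves. Expect horse blood in your mixture to crest about 50–60 minutes in, so each tube needs at least 90 minutes to separate a small response from a late one.

With readings 5 minutes apart, your instrument can handle ten tubes per cycle. Use eight, or four horses, to leave some slack. That makes six batches and nine hours of recording before changeovers, so book two days or borrow another luminometer.

For two days, ask for four horses at 08:00, 10:30 and 13:00, mixing training loads within batches. Bleed each batch just before its run, start within 30 minutes, and save blood for neutrophil counts. Stagger the PMA additions to match your reading order.

Rehearse with a few horses before promising these times, as evidence for the equine peak is sparse. If their signals have not turned down well before minute 90, widen the slots.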